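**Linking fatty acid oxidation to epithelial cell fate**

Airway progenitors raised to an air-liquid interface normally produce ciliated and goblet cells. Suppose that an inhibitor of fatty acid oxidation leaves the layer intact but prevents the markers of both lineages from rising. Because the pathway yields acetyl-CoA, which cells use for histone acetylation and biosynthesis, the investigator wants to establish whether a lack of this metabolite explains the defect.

Simply adding acetate or citrate can mislead, because either can block differentiation at 5 mM despite pH adjustment. A rescue may then fail even though acetyl-CoA rises. Feedback on fatty acid oxidation is a plausible but unproven cause. Evidence is limited and laboratories differ, so check your own system as follows.

1. Run vehicle, inhibitor, supplement alone, and the combination in at least three independent cultures. Match pH and sodium, and collect a day 0 sample to show normal induction.

2. Read the supplement-alone result first, since it determines what the rescue can show. Call the groups' mean log expression V, I, S, and B, respectively. The fraction rescued is (B − I)/(V − I), but even a perfect bypass should reach only about (S − I)/(V − I). If that ceiling approaches zero, report the rescue as uninformative.

3. Titrate a suppressive supplement down and repeat at a harmless dose, if one exists. Only then measure acetyl-CoA replenishment. A harmless supplement that reaches the relevant pool gives an interpretable rescue.

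4. With oxidation intact, separately inhibit the citrate carrier SLC25A1 and ATP citrate lyase from the onset of differentiation. Unvalidated starting doses are 2 mM benzenetricarboxylate and 60 µM SB204990, respectively. Score mature cells around day 10.

5. Confirm depletion, for example through histone acetylation, because ACSS2 can compensate using acetate. Restricting this route can reduce ciliation, but these two drugs may spare it. Try knocking down either target, or using the lyase inhibitor BMS-303141, before accepting a null.

6. Interpret impaired differentiation in healthy cells as consistent with a cytosolic shortage. Normal differentiation despite confirmed depletion argues against one. Neither outcome tests the mitochondrial pool.

7. If the defect is not reproduced, examine other outputs. Blocking oxidation can lower protein glycosylation without lowering ATP. N-acetylglucosamine can restore glycosylation in differentiated cultures, but it has not been shown to restore differentiation.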